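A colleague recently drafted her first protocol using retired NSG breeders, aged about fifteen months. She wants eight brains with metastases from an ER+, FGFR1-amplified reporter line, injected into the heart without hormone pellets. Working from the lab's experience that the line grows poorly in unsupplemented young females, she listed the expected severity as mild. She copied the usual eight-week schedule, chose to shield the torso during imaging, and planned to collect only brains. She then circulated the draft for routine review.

The most serious problem is the prediction of mild disease. It assumes that the line's need for estradiol is the same at every host age. In mice over a year old, similar cells can grow without supplementation both within and beyond the brain, whether or not the ovaries are present. She should anticipate extracranial tumors in nearly every animal, and her shielding would hide them.

The revision should first add unshielded body imaging alongside the head scans, with humane stopping criteria for systemic burden. Some mice may meet those criteria before their brains are informative. Follow-up should nevertheless allow several months, since brain lesions develop more slowly than in young mice given pellets.

Next, she should divide the breeders into intact and ovariectomized arms, and add young ovariectomized arms with and without estradiol. Otherwise she cannot distinguish the contribution of age from that of hormone supply. Even growth after surgery would not prove full estrogen independence, because other sources remain.

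For numbers, she should divide the desired affected survivors by the product of survival and incidence among survivors. Allowing for about a third dying of age-related causes, and provisionally assuming brain disease in four fifths of the rest, gives 8/(0.65 × 0.8), or 16 mice for each aged arm that must yield eight brains. That meets the target only on average, so she needs more for good assurance. These inputs are uncertain and derive largely from one line. An aged pilot should refine them and check tolerance of any planned drug.

Finally, she should require signals to increase above tumor-free background, have a blinded reader count parenchymal lesions in spaced brain sections, and inspect the other organs ex vivo. Any later knockdown should be assessed in both regions and at both ages, since an apparently brain-restricted effect may be systemic in older hosts.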